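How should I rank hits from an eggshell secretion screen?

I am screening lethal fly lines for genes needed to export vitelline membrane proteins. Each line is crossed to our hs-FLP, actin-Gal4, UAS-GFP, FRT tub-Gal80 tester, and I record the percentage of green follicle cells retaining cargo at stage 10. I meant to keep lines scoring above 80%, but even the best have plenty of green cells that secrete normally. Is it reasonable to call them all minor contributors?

Not yet, because your tester may put a ceiling on the score. Once chambers reach stage 6, non-mutant cells can turn green, probably because there is more Gal4 than Gal80 can hold down. If a third of your green cells were of that kind, a complete secretion block would score about 67% and miss your cutoff.

Support for this is limited to one lab's observation. You can test it by imaging stage 10 chambers from the equivalent cross without FLP. Simply skipping the heat shock is less decisive, as spontaneous clones confuse matters.

Normally you would score before stage 6, but that is too early for your cargo. Keep the candidates and retest them against an FRT chromosome carrying ubiquitin-driven nuclear RFP, scoring cells that lack it.

Dark patches need checking too, since damaged cells can lose marker and staining while looking healthy. Use needles to free the ovarioles, and transfer them with 1000 µl tips only once fixed. Look for twin spots, ignoring the naturally bright polar and stalk cells, and include equally handled ovaries that cannot produce clones. Rank the lines on that retest.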